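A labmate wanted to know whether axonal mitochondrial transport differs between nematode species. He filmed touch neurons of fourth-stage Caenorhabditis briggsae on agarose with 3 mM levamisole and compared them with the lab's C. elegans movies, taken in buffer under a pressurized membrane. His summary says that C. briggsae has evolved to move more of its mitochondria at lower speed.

Species and immobilization changed together here. In C. elegans touch neurons, levamisole itself can produce this pattern, with about double the fraction moving and slower anterograde travel. Its effect in C. briggsae cannot be assumed, so halving his values would be unjustified. He should compare stage-matched C. briggsae under membrane alone, drug alone and both, at one membrane pressure. A combined group that tracks the drug-only group implicates levamisole, whereas one that tracks the membrane-only group implicates mounting. The species comparison should then use drug-free animals throughout, treating fraction and speed separately.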